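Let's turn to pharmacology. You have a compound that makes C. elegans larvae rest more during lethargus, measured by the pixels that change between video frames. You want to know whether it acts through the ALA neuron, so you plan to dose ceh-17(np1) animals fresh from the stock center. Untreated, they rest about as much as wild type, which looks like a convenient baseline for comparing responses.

That baseline is deceptive. The stock also harbors fln-2(ot611), and this or some other variant conceals a quiescence deficit that outcrossing uncovers. Any difference in drug response could therefore belong to the background. Before dosing, sequence the fln-2 site in mutants, controls and mating males. Backcross to verified wild type and recover np1 without ot611. Give vehicle and compound to wild type, stock and outcrossed animals. In each group, also regress sleep bout length on the preceding motion bout's length. Even untreated, both mutant lines are poor at sleeping longer after longer activity, so matching totals never guaranteed matching sleep.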